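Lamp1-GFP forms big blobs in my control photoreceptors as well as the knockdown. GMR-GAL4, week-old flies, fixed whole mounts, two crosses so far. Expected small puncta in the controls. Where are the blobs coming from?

Most likely the reporter itself is making them. GMR-GAL4 drives very strongly, and excess Lamp1-GFP can enlarge and cluster late endosomes and lysosomes, masking any effect of your knockdown. There are three causes I'd consider, in this order:

- The reporter is overexpressed. Use one copy each of driver and reporter, and try 18 to 22°C, or switch to a weaker, GAL4-independent Lamp1 reporter. The latter is better here because cooling also weakens the knockdown.
- GMR-GAL4 is stressing the cells. It can disrupt the eye by itself, especially when homozygous or at 29°C. Rh1-GAL4 avoids most developmental effects because it starts in R1 to R6 in late pupae.
- The signal is pigment autofluorescence or a fixation artefact. Pigment shows up in several channels and fades with longer detergent washes. For fixation, dissect quickly into fresh 4% formaldehyde.

The quickest test is to stain your current control, GMR-GAL4 alone and flies without the driver side by side for Rab7 or Arl8, plus phalloidin. Large compartments only with the reporter implicate Lamp1-GFP, while enlargement with the driver alone implicates GMR. Green blobs in flies without GFP are autofluorescence. Check their position against the rhabdomeres too, since GMR also expresses in the surrounding pigment cells.

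If the reporter is responsible, you can drop it and score the knockdown with those antibodies, or use LysoTracker on unfixed retinas.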